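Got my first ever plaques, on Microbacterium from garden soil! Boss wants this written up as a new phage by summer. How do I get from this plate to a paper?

Congratulations! Your route is to purify the phage, sequence it and describe it, and the realistic target for summer is a short genome paper in Microbiology Resource Announcements. Today, photograph the plate, pick a few well-separated plaques into 100 µL of phage buffer each, and refrigerate them. Record the soil's location, collection date and host strain.

- Spend about two weeks purifying. Replate dilutions alongside a host-only control to confirm that the plaques propagate, and do three rounds of single-plaque picks. Keep your current medium and temperature, with 1 mM calcium chloride.
- Make a stock by flooding nearly cleared plates with 5 mL of buffer for a few hours, then filtering at 0.22 µm. Aim for at least 10⁹ PFU/mL, and freeze aliquots of phage and host in glycerol at −80 °C.
- Treat the lysate with DNase and RNase, inactivate the DNase, and extract DNA for Illumina sequencing. Allow about a month for results, and book negative-stain electron microscopy while you wait.
- Assemble de novo at roughly 100-fold coverage, check the genome ends, and annotate with Pharokka followed by manual review. Allow another month for this.
- Before calling it one phage, inspect every viral contig and check that one genome explains essentially all the viral reads in the full dataset, since a lookalike can occasionally survive plaque purification. If two genomes appear, test fresh plaques with PCR primers specific to each, then regrow and resequence one that carries only one marker.
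- Compare the genome with GenBank and PhagesDB. Below 95% identity across the whole genome, calculated with VIRIDIC, is the usual threshold for a new species.
- Submit the genome and raw reads early, because you'll need accession numbers for the manuscript.

Hundreds of Microbacterium phages have been sequenced, so yours may have close relatives. That needn't prevent an announcement, but carrying two or three different-looking plaques forward improves your odds of something novel and gives you a backup. The free SEA-PHAGES Phage Discovery Guide has detailed protocols for this host genus.

Ask your boss now whether an announcement is what they have in mind. A full characterization paper usually adds host range, a one-step growth curve, and temperature and pH stability, which takes another two or three months and is most worthwhile if the genome is unusual.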